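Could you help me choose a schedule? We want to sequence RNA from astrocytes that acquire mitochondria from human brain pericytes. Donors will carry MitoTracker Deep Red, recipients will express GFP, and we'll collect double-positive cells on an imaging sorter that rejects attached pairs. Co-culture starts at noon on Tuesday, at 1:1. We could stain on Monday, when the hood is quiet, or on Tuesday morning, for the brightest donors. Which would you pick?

Most people would worry about pericytes clinging to astrocytes and contributing RNA, but your sorter deals with that.

I'd look instead at defining a group by a label that can come loose. Once free, a label accumulates in whatever binds it, and reports arrivals that never happened. In PET tracking, radioactive metal escapes from dying injected cells and collects in bone, where it passes for cells that have settled.

Tuesday's donors would still be shedding dye, and the astrocytes' mitochondria would soak it up. Your positive fraction would include cells that received no organelle, diluting the expression changes you want.

Choose Monday, since donors need about a day in dye-free medium and rinsing is no substitute. Stain at 100 nM for 20 minutes, rinse with PBS, wash five times, and leave them attached for 24 hours. On Tuesday, discard the medium, rinse, harvest and wash the pellet twice. Your sorter may detect leakage that ordinary microscopy misses, so also run astrocytes kept beneath these donors in a 0.4 µm insert system for the full co-culture period. Collect for sequencing only if they match astrocytes given unstained donors.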